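Equal numbers of cells need not be equivalent if they were fed differently. Some strains of the bacterium *Haemophilus influenzae* give reproducible RNA in heme-depleted broth after a heme-rich starter culture, but erratic RNA after a poor one, probably because their reserves differ. The earlier medium makes itself felt in the later one.

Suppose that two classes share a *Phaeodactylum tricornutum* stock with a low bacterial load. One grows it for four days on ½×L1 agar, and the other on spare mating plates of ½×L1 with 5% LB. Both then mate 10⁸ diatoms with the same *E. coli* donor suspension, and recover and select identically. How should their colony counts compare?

Everything is matched except the preceding diet, whose effects can survive both harvesting and counting. The two agars stand in for the two starters, and mating for the depleted broth. We should not assume equal counts, or blame a shortfall in the first class on clumsy handling.

The direction has to be learned from the diatom itself, where evidence is limited and a physiological explanation remains tentative. Expect the LB plates to yield about twice the cells, and about twice the exconjugants from the same 10⁸. This holds despite a few resident bacteria. For the best yield, both classes should grow their recipients with 5% LB for four days at 18°C under lights, and examine them for bacterial overgrowth before mating.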